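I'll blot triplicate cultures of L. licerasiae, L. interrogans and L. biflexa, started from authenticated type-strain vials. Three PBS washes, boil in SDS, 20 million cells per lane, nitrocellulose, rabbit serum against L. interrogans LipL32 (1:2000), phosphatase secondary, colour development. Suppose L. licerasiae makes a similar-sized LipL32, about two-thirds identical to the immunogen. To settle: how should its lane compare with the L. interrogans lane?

Let's imagine we reach a wrong conclusion despite a strong L. interrogans band and a blank L. biflexa lane. One thing those controls cannot see is a pathogenic Leptospira contaminating the L. licerasiae culture. LipL32 is abundant, so even a small percentage could give a faint band. But we start from authenticated vials, so we would need a contaminated stock or a handling error reaching all three cultures, and nothing suggests either.

Could we instead miss a protein that is there? Our serum is polyclonal, and after boiling in SDS it mainly recognises short linear stretches. At two-thirds identity many of those will be altered, but conserved residues tend to cluster, so several epitopes should survive. We would have to lose nearly all of them, or have very low expression, to see nothing from 20 million cells. The PBS washes should not remove much of a lipid-anchored protein.

Those altered epitopes do affect how we read intensity. Each molecule will probably bind fewer antibodies, so equal amounts of protein need not give equal colour, while prolonged development can saturate the stronger band and narrow the difference.

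We should expect an L. licerasiae band at about 32 kDa, level with the L. interrogans band but probably fainter, and no corresponding band in L. biflexa. That supports a cross-reactive LipL32 homologue. Its intensity need not be two-thirds of the control, and a weaker band would not by itself show that L. licerasiae makes less protein.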